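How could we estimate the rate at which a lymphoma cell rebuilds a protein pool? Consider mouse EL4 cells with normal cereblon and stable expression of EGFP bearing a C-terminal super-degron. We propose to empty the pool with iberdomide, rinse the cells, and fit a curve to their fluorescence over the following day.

Fluorescence F reflects production minus removal, so dF/dt = s − kF. If rinsing leaves s and k constant, F must rise smoothly toward s/k.

Yet after 0.1 or 1 μM, fluorescence rises at 3 h and falls at 6 h, possibly because retained drug restarts degradation. No constant rates can describe that.

About 10 nM depletes nearly as quickly and avoids the reversal, with recovery settling near 70%. Therefore use 10 nM, sample the early rise plus 3, 6 and 24 h, and fit the plateau freely.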